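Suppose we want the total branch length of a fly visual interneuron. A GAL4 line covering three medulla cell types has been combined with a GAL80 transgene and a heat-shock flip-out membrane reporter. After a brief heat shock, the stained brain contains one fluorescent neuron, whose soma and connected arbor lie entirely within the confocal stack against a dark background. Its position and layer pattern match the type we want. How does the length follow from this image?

The image is a sum, I = Σ wᵢAᵢ, where Aᵢ is cell i's arbor and wᵢ is its reporter level. Setting wᵢ to zero merely because a cell expresses GAL80's namesake gene is unsafe, since whole groups can escape repression. Each parent cell type keeps its terms until it is observed to be dark.

Here only one neuron fluoresces, so every other term is observed to vanish, leaving I = w₁A₁. Nothing needs excluding. Trace the entire arbor and add its calibrated segment lengths, L = Σ √(Δx² + Δy² + Δz²).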